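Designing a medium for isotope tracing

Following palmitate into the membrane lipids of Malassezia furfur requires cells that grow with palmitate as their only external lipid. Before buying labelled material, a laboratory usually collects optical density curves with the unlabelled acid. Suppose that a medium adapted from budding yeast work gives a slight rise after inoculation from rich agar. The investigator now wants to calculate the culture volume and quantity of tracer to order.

The calculation holds only if palmitate caused the rise. Brij-58, a customary carrier for Saccharomyces synthase mutants, supports no growth of lipid-depleted M. furfur on palmitate. Slight growth may instead reflect unlabelled reserves, so scaling up could waste the tracer.

Deplete cells for three days in minimal medium without lipid or detergent, then remeasure yield with 1 mM palmitic acid in 1% Tergitol NP-40 (not Nonidet P-40). Growth should be efficient, and absent when the acid is omitted. Evidence across strains is sparse, so test both carriers this way. Then divide the required biomass by the yield per litre, and order 1 mmol of tracer for each litre.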